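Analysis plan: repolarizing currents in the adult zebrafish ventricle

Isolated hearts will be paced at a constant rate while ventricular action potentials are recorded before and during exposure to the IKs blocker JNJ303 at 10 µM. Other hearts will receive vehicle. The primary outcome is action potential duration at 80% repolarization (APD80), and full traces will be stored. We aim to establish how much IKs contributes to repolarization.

JNJ303 earned its label on mammalian channels, and these hearts come from fish. Its IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM, so although 10 µM can lengthen APD80 by roughly a sixth, that effect is probably off-target. We will credit IKs only if three lines of evidence agree.

1. Late repolarization must lengthen. For each heart, we will subtract the duration at 25% repolarization (APD25) from APD80. Relative to time-matched vehicle, this interval should grow and APD25/APD80 should fall.
2. The effect must strengthen when IKr is blocked and the ventricle depends more on IKs. Additional hearts will receive 10 µM E4031 for 30 minutes and, once stable, JNJ303 with E4031 maintained.
3. The working concentration must inhibit zebrafish Kv7.1, tested with and without zebrafish KCNE1 in voltage-clamped oocytes.

An early delay with unchanged late repolarization, the pattern expected of JNJ303, will be reported as suggesting another target. We will give confidence intervals because small late effects can escape detection. APD80 alone will not be assigned to any current.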